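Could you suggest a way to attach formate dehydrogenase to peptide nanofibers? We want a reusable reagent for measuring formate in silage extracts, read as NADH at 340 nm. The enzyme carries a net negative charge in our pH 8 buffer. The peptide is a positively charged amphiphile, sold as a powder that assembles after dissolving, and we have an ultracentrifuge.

With a self-assembling carrier, you are handling two substances under one name: dispersed molecules and ordered fibers. They present different surfaces, so a protein's tolerance of one says little about its tolerance of the other.

Some cationic peptides suppress RubisCO while dispersed but support it well once assembled, which can make old, partly assembled powder seem superior. Your enzyme may or may not respond that way. If it does, adding it early would waste activity and make lots inconsistent. Check by assaying it alone and with equal amounts of either freshly dissolved peptide or isolated fibers.

My default would be to finish the fibers, remove the monomer and load last. Start with 2.5–5 mM peptide, a brief sonication and three days at room temperature. Collect the fibers at about 400,000 g for one hour at 4 °C, and exchange the supernatant for fresh buffer. Incubate them with enzyme for 16–20 hours at 4 °C, then pellet and resuspend for use.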